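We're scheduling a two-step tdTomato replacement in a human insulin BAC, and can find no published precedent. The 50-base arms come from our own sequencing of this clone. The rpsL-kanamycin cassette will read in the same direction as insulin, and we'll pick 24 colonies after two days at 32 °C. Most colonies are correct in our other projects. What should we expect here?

People usually fret about differences between the reference genome and their clone, but arms taken from your own sequence settle that.

I'm less comfortable with forecasting from other projects when you have just one layout for a new intermediate. Good recombination gets a construct made, but the bacteria must then keep it, and this can hinge on which way even a short-lived insert points.

You may well get mostly correct colonies. You could also get no stable ones, because your past rates say little about this cassette in this position. Your schedule allows only for the first outcome.

The second is what happens at human transthyretin, where rpsL-kanamycin fails in the gene's direction and works in the opposite one. It is unexplained, and with evidence from only one locus I can't give you odds for insulin.

Build both orientations on the same day, and screen a 96-well plate of each across both junctions. Digest the positives, retransform, and continue with whichever keeps its pattern and streptomycin sensitivity after regrowth. If you can manage only one, point it against the gene, which is a reasonable though weakly supported default.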